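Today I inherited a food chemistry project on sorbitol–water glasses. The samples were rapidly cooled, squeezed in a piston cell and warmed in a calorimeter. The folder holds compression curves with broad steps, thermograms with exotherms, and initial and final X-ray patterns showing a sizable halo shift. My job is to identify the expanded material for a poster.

A quick label of "low-density amorphous ice" could mistake ordinary relaxation for a transformation, since both leave these signs. I'll scan pressure-annealed material just beyond its exotherm, anneal, cool and rescan. Does the dense glass keep a separate, lower glass transition? That would support polyamorphism. If both scans instead share one large transition resembling concentrated sorbitol's, I'll favor relaxation. The rescan alone can't tell me, and diffraction every 2 K must agree. Evidence across labs is uneven, so I'll check a sorbitol concentration series before naming anything.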